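Why would a small deletion do more harm than a large one? In protein mapping, several cuts into a region can each abolish function, while removing it completely brings some back. Every partial cut possibly leaves a misfolded or inhibitory piece, so their agreement proves less than it seems to.

Something similar affects fragments of the scaffold protein beta-spectrin. Those cut tidily between domains can all bind a partner weakly or not at all, because they share one helix that probably hides the binding site. In both settings, several constructs agree and still mislead, since all retain something troublesome.

Keep this in mind when choosing samples for our sequencing service.

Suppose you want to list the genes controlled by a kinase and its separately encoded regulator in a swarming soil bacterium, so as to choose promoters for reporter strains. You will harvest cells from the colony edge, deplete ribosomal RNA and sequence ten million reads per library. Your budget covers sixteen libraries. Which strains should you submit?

You want the consequences of losing a whole unit, and any sample that keeps half of it may also show that half's unaccustomed activity. A kinase mutant still contains the regulator, and a regulator mutant still contains the kinase, much as those fragments keep their stumps. These proteins possibly trade phosphate with other pathways. Taking the overlap between the two mutants could therefore inflate your list and waste reporters on genes that the system doesn't normally control. The evidence is from one system, where construction artefacts weren't excluded.

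Include the double deletion, since changes shared by both singles can vanish when both genes are gone. Complemented singles are no substitute, as they regain the function and the pairing at once. Send four independent cultures each of the wild type, both singles and the double, using unmarked, in-frame deletions. Flag changes confined to the singles as possible side effects, and choose your candidate promoters by comparing the double with the wild type.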